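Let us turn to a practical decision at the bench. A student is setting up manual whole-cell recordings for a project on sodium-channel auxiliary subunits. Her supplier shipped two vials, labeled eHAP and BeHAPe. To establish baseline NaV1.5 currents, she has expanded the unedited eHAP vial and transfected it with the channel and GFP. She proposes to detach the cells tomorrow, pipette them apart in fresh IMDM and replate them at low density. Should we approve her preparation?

We should, and the reason is which vial she grew. Had she expanded BeHAPe, I would stop her here. That derivative develops membrane blebs when it meets fresh medium or is sheared by pipetting, and a blebbed cell may never give a gigaohm seal. She would have to start conditioned medium more than a week ahead, lift with Versene the day before recording and disperse the cells through 10 µm mesh with very little pipetting. Each dish would then last about 30 minutes in the bath.

But she grew the unedited parent, and parental eHAP cells do not show this blebbing. The trouble probably comes from an off-target mutation in the derivative, so the similar names give us no reason to delay her experiment.

She goes ahead as proposed. She detaches the cells, resuspends them in fresh medium, triturates until they separate and plates them thinly. Once they have attached, she picks a smooth, isolated fluorescent cell, seals, breaks in, compensates the series resistance and records her baseline currents.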